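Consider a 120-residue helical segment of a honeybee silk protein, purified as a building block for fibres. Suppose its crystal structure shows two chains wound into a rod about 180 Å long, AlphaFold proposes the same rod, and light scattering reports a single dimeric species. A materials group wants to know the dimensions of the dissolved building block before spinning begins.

One would naturally adopt the crystal dimensions, yet lattice and prediction can favour the same wrong packing, and folding back conserves mass. Shape requires size-exclusion-coupled X-ray scattering.

A rod's length contributes a factor 1/q to intensity, and its cross-sectional radius contributes exp(−q²Rc²/2). Hence ln[qI] against q² has slope −Rc²/2, for qRc below about 1.3. The distance distribution ends at the particle's length. Straight chains give 120 × 1.5 = 180 Å, with Rc empirically 8–9 Å. Paired hairpins halve the length and double the cross-sectional area, multiplying Rc by √2 to about 12 Å.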